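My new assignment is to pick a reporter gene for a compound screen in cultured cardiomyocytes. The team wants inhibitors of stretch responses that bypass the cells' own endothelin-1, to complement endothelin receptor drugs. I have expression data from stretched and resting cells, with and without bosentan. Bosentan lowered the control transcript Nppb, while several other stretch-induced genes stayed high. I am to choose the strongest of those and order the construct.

The screen depends on my reporter really being independent of endothelin receptors, and these data do not establish that. A gene that saturates at a trace of endothelin-1 could stay fully induced while Nppb falls tenfold. I could end up building the screen around the very pathway we want to bypass. The order should wait until I have shown blockade on the candidate itself.

1. I will titrate endothelin-1 at the screening time point, measuring Nppb and each candidate, and dilute until every responsive gene is back at baseline. An unsaturated candidate that is no more sensitive than Nppb worries me less.

2. I will estimate the ligand activity left under bosentan as L/(1 + B/K), with L the endothelin-1 concentration, B the bosentan concentration and K its dissociation constant. Reading inhibited Nppb off its own curve gives an empirical estimate. The remainder must sit near the foot of the candidate's curve.

3. I will titrate bosentan against an endothelin-1 dose that fully induces the candidate and covers likely exposure during stretch. I need a nontoxic concentration that returns that gene to about its resting level.

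4. I will compare resting vehicle controls, stretch and endothelin-1, each with and without that concentration. A responsive gene qualifies if bosentan abolishes its peptide response and spares its stretch response. If neither falls, I will label it "blockade not demonstrated, endothelin contribution not excluded."

5. I will knock down Edn1 and measure the peptide in cells and medium, bearing in mind that partial depletion may leave enough to saturate a sensitive gene. An effect of knockdown alone could mean incomplete receptor blockade, intracellular action or an off-target effect, so I would hold that candidate back.

Only then will I rank the qualifying genes by signal strength, for use under these same culture conditions.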